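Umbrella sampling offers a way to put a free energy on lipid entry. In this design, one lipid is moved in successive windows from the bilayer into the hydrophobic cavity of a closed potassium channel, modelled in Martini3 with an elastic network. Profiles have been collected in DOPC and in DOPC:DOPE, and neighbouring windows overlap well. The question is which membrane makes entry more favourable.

A lipid entering a wet cavity must displace water, so ΔG(wet) = ΔG(dry) + W, where W collects water's effects. Subtracting between membranes gives ΔΔG(wet) = ΔΔG(dry) + ΔW. Hydration can thus change both entry and the membrane difference, which may vanish when dry. Networked Martini3 pores can stay wet despite dewetting atomistically, and good overlap cannot reveal that. Therefore compute both sets of profiles, with matching weak backbone restraints. For the dry set, remove cavity water and repel water alone with ½k(R − r)² at distances r inside a cavity-sized radius R. Evidence comes only from BK, so count water in every window.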